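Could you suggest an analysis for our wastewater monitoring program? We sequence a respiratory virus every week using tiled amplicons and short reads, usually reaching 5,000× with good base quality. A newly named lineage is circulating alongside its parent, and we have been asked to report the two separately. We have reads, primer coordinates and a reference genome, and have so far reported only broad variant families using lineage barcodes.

For a split this fine, estimate individual genomes (haplotypes) first and total them by lineage afterward. A barcode describes a lineage's root, while its circulating members have further mutations, some shared with relatives. The fit can therefore credit the parent's share to the child, or the reverse, even with deep coverage and tight bootstrap intervals.

1. Obtain the full, lineage-labeled mutation-annotated tree for your sampling dates, with inferred ancestors.
2. Run WEPP with that tree and your files. It places reads by parsimony, selects supported haplotypes and their neighbors, and fits proportions to the allele frequencies, repeatedly merging those below 0.5% and refitting.
3. Total the child and its descendants, including aliased names, separately from the remainder of the parent. If indistinguishable haplotypes fall in both groups, report a combined figure.
4. Check recovery on simulated mixtures of real genomes, and compare with local clinical proportions, allowing about a week's lag.

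The improvement depends on how well the tree represents what circulates. Your barcodes remain reasonable for the broad families.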